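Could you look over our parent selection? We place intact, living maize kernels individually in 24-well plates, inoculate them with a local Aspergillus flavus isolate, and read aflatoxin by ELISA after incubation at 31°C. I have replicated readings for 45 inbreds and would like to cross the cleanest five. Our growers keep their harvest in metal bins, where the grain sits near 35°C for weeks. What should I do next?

Each reading arises from a contest between the fungus and a living kernel whose defences depend on temperature. At 35°C those defences can fail while the fungus still makes abundant aflatoxin, leaving your best inbred as contaminated as a susceptible one. How often this happens is unknown, so test your five before crossing. Run replicated plates at 31°C and 35°C simultaneously, with resistant and susceptible checks and matched moisture. Take each inbred's higher mean toxin level, and prefer those for which it is lowest. If none withstands the heat, look for other parents.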